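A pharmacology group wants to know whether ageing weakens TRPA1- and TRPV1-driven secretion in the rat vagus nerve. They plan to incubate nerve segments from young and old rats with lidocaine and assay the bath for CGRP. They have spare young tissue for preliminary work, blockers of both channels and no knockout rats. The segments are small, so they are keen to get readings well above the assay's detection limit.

Secreted CGRP reflects a calcium rise, whatever supplied the calcium. Evoked release therefore equals a channel-driven part plus a remainder, and an age comparison tests the channels only if that remainder is small.

Mouse sciatic nerve shows how concentration shifts the balance. At 10 mM lidocaine, removing either channel eliminates nearly all release. At 30 mM, normal output drops and a channel-independent route, partly using internal stores, makes deficient nerves resemble intact ones. Raising the dose to help small samples could thus conceal an age effect.

Those concentrations are not established for rat vagus, so calibrate as follows.

1. Start at 10 mM, giving separate segments one five-minute exposure with vehicle, with both blockers, or in calcium-free buffer.
2. Subtract each segment's preceding baseline.
3. Calculate the blocker-sensitive share as 1 − (release with blockers ÷ release with vehicle).
4. Accept a concentration only if release is measurable, this share approaches one and calcium removal largely abolishes the response.

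Compare ages at that concentration. If readings are faint, reduce the bath volume.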